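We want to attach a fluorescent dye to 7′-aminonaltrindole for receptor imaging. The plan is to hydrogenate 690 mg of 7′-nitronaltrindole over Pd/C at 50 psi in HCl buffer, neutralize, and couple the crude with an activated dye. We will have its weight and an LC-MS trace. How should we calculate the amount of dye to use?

The HCl buffer matters here, because this reduction yields monochlorinated amine alongside the one you want.

The dye charge equals the chosen equivalents multiplied by the millimoles of amine. Dividing crude milligrams by 429.5 gives those millimoles only for pure free base. Your weight would include the chlorinated compound, which could also consume dye and form a second conjugate. Its proportion is not established, so no standard correction applies. It follows that you should fix the reduction first.

Dissolve the 690 mg in 30 mL of ethanol. Add 2 teaspoons of wet Raney nickel portionwise, then 561 μL of hydrazine (7.7 equivalents) dropwise. Stir for 1 hour at room temperature under vented nitrogen. Use a hood for the toxic hydrazine, and keep the pyrophoric nickel wet during filtration. This provides clean amine without chromatography.

The protonated amine appears at m/z 430. Exchanging hydrogen for chlorine adds 34 or 36, so confirm that there is no separate 3:1 pair at 464/466. Then weigh the dried amine and base the dye charge on that weight.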